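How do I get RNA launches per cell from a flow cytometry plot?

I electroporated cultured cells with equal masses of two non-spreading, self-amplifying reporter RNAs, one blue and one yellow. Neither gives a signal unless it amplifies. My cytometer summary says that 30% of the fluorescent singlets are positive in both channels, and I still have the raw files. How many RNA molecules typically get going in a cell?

Best answer: Reopen the files and export three quadrant counts: blue-only (U), yellow-only (Y) and double-positive (D).

Equal input does not guarantee that the RNAs launch equally often, and any imbalance depletes the double quadrant. Your 30% corresponds to about 1.2 founders per cell with even shares, but 2.0 if one RNA supplies a fifth of them. Alone, that percentage gives only a lower bound.

Under independent Poisson founding, the proportion of yellow-positive cells without blue is exp(−λblue). Hence λblue = ln(1 + D/Y), and likewise λyellow = ln(1 + D/U). Add them for the total λ, and take λblue/λ as the blue share. Comparing all blue-positive with all yellow-positive events would understate the skew. For fluorescent cells only, the mean is λ/(1 − exp(−λ)).

Do this for each electroporation and bootstrap whole electroporations. Set compensation carefully, since the smaller single-colour quadrant governs precision.

You are counting only detectable lineages. One sample cannot test the model, so try a tenfold dose range and check co-delivery with non-replicating mRNAs.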